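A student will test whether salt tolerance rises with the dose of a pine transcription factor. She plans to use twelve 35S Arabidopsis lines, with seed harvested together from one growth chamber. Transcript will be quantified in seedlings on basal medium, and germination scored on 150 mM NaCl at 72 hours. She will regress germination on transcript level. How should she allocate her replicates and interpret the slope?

Model answer: Differences in seed age and maternal environment are the obvious concern, but the shared harvest and chamber largely remove them.

More important is that predictor and response come from different conditions. Stress can shift promoter output and RNA lifetime, so a dose measured without it may not be the dose acting during it. If these lines lose much of the pine transcript on salt, as 35S lines can, their apparent range of doses will be overstated. The slope could be flat even though the gene protects, and extra germination plates would only make that misleading slope more precise.

She should therefore put replicates into expression on both media: at least three independent pools per line and condition, including wild type, harvested at 48–72 hours. Using salt-stable references, she should calculate ΔCt and report each line's retention, 2^−(ΔCt on salt − ΔCt on basal medium). The regression should use expression on salt, and any subset of lines should be chosen by that value too. If the transcript is depleted across independent lines, she must report a flat slope as inconclusive.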